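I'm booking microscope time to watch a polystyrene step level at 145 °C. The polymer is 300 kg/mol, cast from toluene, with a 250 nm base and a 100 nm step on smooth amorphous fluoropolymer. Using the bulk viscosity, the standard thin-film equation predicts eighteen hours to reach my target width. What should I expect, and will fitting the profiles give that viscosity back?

Your equation decides one thing without consulting the data: that liquid touching the support doesn't move. Whenever such a choice is wrong, a fit bends its remaining parameters to compensate. In studies of spatial memory, presetting how many places attract people's recollections can shift the fitted places themselves.

Your only adjustable quantity is the ratio of surface tension to viscosity, so any sliding will inflate it. The profiles may fit beautifully while suggesting an oddly runny polymer.

Expect your target width in about four hours, and an apparent viscosity near a quarter of bulk. Although slow levelling suppresses slip, the slip length b on this coating still plateaus at 300–350 nm above roughly 100 kg/mol. Monomer size times monomers between entanglements sets that scale, and only short chains give tens of nanometres. With your mean thickness h₀ of 300 nm, the speed-up, 1 + 3b/h₀, is about 4.4. Move your scans earlier, take the viscosity from an identical film annealed alongside on bare silicon, and fit only b to the coated sample.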